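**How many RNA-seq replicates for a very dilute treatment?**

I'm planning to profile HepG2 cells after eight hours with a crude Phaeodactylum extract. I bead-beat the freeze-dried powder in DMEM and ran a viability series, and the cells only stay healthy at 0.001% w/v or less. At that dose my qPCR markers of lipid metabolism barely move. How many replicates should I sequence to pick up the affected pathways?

**Best answer**

Most people would add replicates and keep the dose. That could buy an expensive measurement of almost no algae, because your ceiling may be set by growth-medium residue dried onto the powder. Filtering your present lysate won't help, as the residue has already dissolved.

Start again and wash before you bead-beat. Swirl 1 g into isotonic medium to make 10 mL, pellet as gently as possible, collect the liquid and repeat. Bring it back to 10 mL, beat at 4°C, check for broken cells and clear at 200 × g for 10 minutes. Count that as a 10% stock.

Compare it with your old extract over eight hours, going tenfold from 1% to 0.0001% and then narrowing in. You might gain only a doubling, or you might gain orders of magnitude.

Salts are suspected but unproven, so put equivalent doses of the washes on cells too, and rewash if the last does damage. Check that your protein and pigment stayed with the pellet, and include the washes in your qPCR if soluble compounds interest you.

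Then repeat your pilot at half the new limit, confirm viability and calculate replicates from those effects.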